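Dear colleague,

A glass vial can still show a purple ring after its bacterial film has supposedly given up its stain to ethanol. Treated films may hold back more dye than controls, possibly because their cells attach more densely. Replicate readings of the liquid then agree beautifully while missing a real increase.

Repetition cannot recover what a procedure consistently leaves out. Keep that in mind as we turn to your proposal.

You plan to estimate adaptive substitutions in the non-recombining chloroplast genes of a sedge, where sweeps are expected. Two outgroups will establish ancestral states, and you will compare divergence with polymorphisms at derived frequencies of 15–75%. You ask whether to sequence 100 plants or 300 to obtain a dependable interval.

Every added plant will pass through the same filter, and a filter that removes unusual material gives precision around the wrong value. Your purple ring is the variants above 75%. Without recombination, sweeps fix mildly harmful mutations, and those common variants hold the evidence. Omitting them tends to credit passengers as adaptations. This comes from simulations, so for sedges it is a suspicion.

Sequence 100 first, and choose the window before buying precision. Calculate the non-synonymous/synonymous ratio below 15% minus that at 15–75%, bootstrapping whole sequences. If the difference is clearly positive, and your usual estimate is positive too, include every unfixed variant from 15% upward.

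Dye is always worth recovering, but these variants aren't. A difference near zero with a high-frequency non-synonymous surplus suggests rival beneficial mutations, favouring 15–75%. A steep high-frequency rise more than matched among synonymous variants suggests background selection, where either window may underestimate. Report both windows, and add plants if the diagnosis remains uncertain.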